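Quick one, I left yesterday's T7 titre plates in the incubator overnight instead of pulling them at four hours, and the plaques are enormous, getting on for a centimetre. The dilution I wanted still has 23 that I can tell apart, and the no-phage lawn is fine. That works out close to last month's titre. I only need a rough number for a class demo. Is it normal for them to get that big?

Yes, that's completely normal for T7. Most phage plaques stop growing when the lawn reaches stationary phase, but T7 keeps spreading through older lawns, so plaques approaching a centimetre are just what you'd expect overnight.

Your count is fine to use. The extra time makes plaques bigger without really changing their number, and with a healthy control lawn and agreement with last month's titre, there's no reason to repeat it. Counting 23 gives a sampling error of about 20%, and a merged pair or two might make it a slight underestimate, neither of which matters for a demo. Just round the titre to one significant figure.

For the class itself, a little planning will keep the plates readable:

- If you can read them the same day, pull them after three to four hours at 37°C and refrigerate them until needed.
- If they have to go overnight, leave them at room temperature and aim for 20 to 30 plaques per plate, since they will still get fairly large.
- Plate one dilution on either side of your target, so that a pipetting slip still leaves something to count.

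It's worth sealing yesterday's plate and keeping it in the fridge. Next to a four-hour plate, it shows students very nicely how far an infection can spread from a single particle.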